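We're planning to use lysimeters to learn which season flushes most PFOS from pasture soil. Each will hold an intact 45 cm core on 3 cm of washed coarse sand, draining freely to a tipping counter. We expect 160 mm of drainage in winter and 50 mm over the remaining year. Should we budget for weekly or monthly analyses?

Your question concerns timing, and there's a layer between the source and the sampler that you're treating as plain plumbing. Anything with that much internal surface can accumulate a dilute compound and obscure real changes. People loading RNA into bead-bound vesicles encounter this when the beads pick up RNA themselves, blurring the contrast between treated and untreated samples.

Your sand does its collecting at air-water interfaces. PFOS released in the first winter may arrive seasons later, so either schedule could implicate the wrong weather.

Reckon on roughly 65 mm of drainage to carry PFOS through each centimetre of drained sand. It's a loose estimate, but your thin bed would take about 195 mm, nearly the entire year. You want nearer 20 mm or less, so seat the cores directly on fine stainless mesh over perforated plates. This hasn't been proven, so spend your first analyses comparing PFOS with a conservative tracer under realistic unsaturated flow. Then collect monthly composites, saving enough money to extract any remaining underlayer and its pore water at dismantling.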